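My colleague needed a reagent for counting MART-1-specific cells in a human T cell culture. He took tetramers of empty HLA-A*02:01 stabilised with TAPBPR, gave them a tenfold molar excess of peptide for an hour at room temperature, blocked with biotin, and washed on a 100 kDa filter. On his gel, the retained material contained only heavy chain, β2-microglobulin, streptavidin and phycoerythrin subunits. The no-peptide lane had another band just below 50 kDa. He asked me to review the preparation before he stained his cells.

I told him to go ahead. A one-hour incubation deserves a second look because peptide can be slow to displace TAPBPR, notably from mouse H-2Dd. With that molecule, even a strong binder leaves chaperone attached after an hour, and a spin filter removes only what has been released. The resulting reagent needs roughly two to three times the concentration for half-maximal staining. The remedy there is to load overnight at 4 °C with a tenfold peptide excess and confirm that the TAPBPR band has disappeared.

His preparation already passes that test. HLA-A*02:01 can release TAPBPR within an hour at room temperature, and his gel shows that it did. TAPBPR runs at roughly 45–50 kDa, where his control has a band and his loaded sample has none. The gel could therefore detect the chaperone, and there is no reason to repeat the loading.

He should titrate on cognate T cells with his normal refolded and irrelevant-peptide controls, choose a working concentration, and count the positive cells as planned.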